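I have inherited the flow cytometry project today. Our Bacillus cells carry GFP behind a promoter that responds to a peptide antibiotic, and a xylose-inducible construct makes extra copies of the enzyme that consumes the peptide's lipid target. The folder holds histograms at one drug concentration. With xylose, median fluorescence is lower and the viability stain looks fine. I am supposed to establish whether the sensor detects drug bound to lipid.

Measuring cells individually won't tell me why they are dim. An overproduced enzyme can halve output nonspecifically in viable cells, whichever instrument reads them. If the complex matters, changing the lipid should change the dose needed.

I'll make a deletion of the enzyme, plus a complemented strain, because piling up lipid may give the clearer answer. GFP needs time to mature, so I'll find an early stable reading time, then collect medians from zero drug through a subinhibitory series.

After looking at raw plateaus, I'll scale each strain between its own extremes and fit y = 100/(1 + (EC50/dose)^h) for midpoint EC50 and slope h. An extra sum-of-squares F test will show whether separate midpoints beat a shared one.

Above all, I need a parallel shift that is missing with a drug binding another target and with a related sensor. Dimming everywhere would mean a general effect. If the sensor induces itself, I'll also swap its promoter.

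This approach has a mixed record, so I'll check that it reproduces here. Even then, I won't have proved binding.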